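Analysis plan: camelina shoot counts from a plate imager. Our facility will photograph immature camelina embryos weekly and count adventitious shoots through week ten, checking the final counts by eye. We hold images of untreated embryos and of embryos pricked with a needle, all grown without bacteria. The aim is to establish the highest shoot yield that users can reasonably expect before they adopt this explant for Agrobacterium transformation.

The existing images cannot set an upper limit. In these embryos, inoculation after pricking can more than double shoot formation over pricking alone, even though inoculation alone does little. Our benchmark will therefore come from embryos that are both pricked and inoculated.

We will image five groups: untreated, inoculated only, pricked only, pricked and inoculated, and pricked and mock-inoculated. Each will have at least three dishes of 20 embryos. Hypocotyls will be pricked immediately before inoculation. After co-cultivation, all groups will receive 150 mg/L Timentin and no hygromycin, because selection would obscure their capacity to regenerate.

For each dish, we will divide distinct adventitious shoots by starting embryos. Dishes are the replicates, however many photographs we take. We will estimate the interaction as (combined − pricked only) − (inoculated only − untreated) and report the combined mean as the expected unselected yield.

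Evidence for the stimulation is limited, and the mock group will help show whether media and handling explain it. Users with another genotype or strain will need a fresh benchmark.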